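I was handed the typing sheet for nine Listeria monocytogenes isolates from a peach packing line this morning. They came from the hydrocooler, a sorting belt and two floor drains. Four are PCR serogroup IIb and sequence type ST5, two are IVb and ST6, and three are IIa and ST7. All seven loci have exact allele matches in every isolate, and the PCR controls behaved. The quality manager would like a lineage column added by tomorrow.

My inclination is to read IIb and IVb as lineage I and IIa as lineage II. When would that mislead me? Some lineage III strains carry ORF2819 and come out as IIb, and fruit packinghouses can harbor plenty of lineage III. That matters when an isolate has a new sequence type with no close relative of known lineage, because the bands are then the only basis for the call.

Here I have ST5, ST6 and ST7. All three are long-established types whose lineages are known, so there is no unplaced genotype on this sheet. The ordinary reading applies.

First, I will look up the three types in the Institut Pasteur database and note the date, so that the report has a source. They belong to clonal complexes CC5, CC6 and CC7, respectively. The profiles are complete exact matches, so I am not relying on a nearest guess from the software.

Second, I will fill in the column. The four ST5 isolates are lineage I, the two ST6 isolates are lineage I, and the three ST7 isolates are lineage II.

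Third, I will read each row against its serogroup. IIb fits ST5, IVb fits ST6, and IIa fits ST7, which leaves no conflict to resolve.

Fourth, I will keep the heading "PCR serogroup" on the existing column, since that is what was measured, and leave the sequence types and sampling sites beside it.

There is no reason to build a tree or order genomes for this question, because either would only tell me what is already known about these types. The manager can have the sheet today, with this sentence: "Six isolates belong to lineage I and three to lineage II, based on their PCR serogroups and established sequence types."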